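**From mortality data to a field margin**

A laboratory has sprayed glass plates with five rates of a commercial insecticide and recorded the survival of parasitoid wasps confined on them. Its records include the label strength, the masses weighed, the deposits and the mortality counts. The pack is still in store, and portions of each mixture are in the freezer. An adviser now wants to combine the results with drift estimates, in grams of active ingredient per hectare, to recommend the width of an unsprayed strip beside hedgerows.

Establish the true rates first. Products can be roughly a quarter weaker or over a third stronger than labelled, although evidence on that range is limited. Weighing cannot reveal this, and a weak pack would make the recommended strip too narrow.

Assay the pack and frozen mixtures by validated chromatography against a certified standard, checking storage stability with spiked controls. Recalculate each rate as g/ha = measured concentration (g/L) × measured deposit (L/ha). Refit the mortality curve to these rates, and only then compare it with drift at each distance.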